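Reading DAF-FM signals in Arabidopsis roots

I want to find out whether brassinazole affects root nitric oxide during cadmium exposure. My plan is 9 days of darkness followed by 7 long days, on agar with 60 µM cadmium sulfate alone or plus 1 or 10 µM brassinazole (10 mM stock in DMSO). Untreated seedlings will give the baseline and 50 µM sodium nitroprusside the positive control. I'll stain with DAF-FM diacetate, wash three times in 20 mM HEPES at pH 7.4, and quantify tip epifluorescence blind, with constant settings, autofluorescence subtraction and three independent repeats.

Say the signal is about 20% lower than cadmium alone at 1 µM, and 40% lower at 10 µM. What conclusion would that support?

Besides brassinazole, the treated roots receive DMSO that the cadmium-only roots lack: 0.01% at 1 µM and 0.1% at 10 µM. Because solvent rises with dose and can scavenge radicals, it could in principle mimic the trend. However, it would have to remove a fifth of the signal at only 0.01%, and two fifths at a level Arabidopsis roots generally tolerate well. That is unlikely, although matching all plates at 0.1% is an easy improvement.

Dye loading also need not cancel, since brassinazole can change root dimensions, and DAF-FM depends on uptake and esterase cleavage. Integrated fluorescence could fall merely because a tip is smaller, but mean intensity in the same anatomical zone removes much of that effect. A 40% loading deficit would probably require substantial damage or thinning, and neither is indicated here.

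The result would support the conclusion that brassinazole lowers the nitric oxide-associated signal in cadmium-exposed root tips, more strongly at the higher dose. The percentages describe fluorescence rather than nitric oxide concentration, and suppression by the scavenger cPTIO would strengthen that assignment. A role for brassinosteroid synthesis would be a reasonable inference, testable by rescue with epibrassinolide.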